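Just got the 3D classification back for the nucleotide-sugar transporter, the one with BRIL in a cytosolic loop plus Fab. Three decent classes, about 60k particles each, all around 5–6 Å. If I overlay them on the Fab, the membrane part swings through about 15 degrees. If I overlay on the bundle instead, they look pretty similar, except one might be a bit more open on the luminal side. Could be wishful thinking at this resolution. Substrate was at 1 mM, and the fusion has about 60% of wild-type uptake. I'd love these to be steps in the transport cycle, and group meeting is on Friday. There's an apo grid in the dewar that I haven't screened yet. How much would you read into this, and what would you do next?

I'd read this as flexing at the BRIL junction, with no evidence yet for transport states. The 15 degree swing largely disappears when you overlay on the bundle, which is what a hinge would do. The luminal opening could be real, but at 5–6 Å, misalignment or differences in sharpening could produce it too. The 60% uptake shows that the fusion can cycle, though the Fab and detergent or nanodisc may favor one state.

I'd go in this order:

- Filter all three maps to 6–7 Å, sharpen them alike and fit the helices. Real opening should move some helices relative to the others and appear in both half maps. This is your quickest check.
- Pool the 180k particles, run non-uniform refinement, then refine locally with a soft mask around the bundle and searches wide enough to cover the swing. If the bundle is too small to align, include BRIL and the Fab variable domains.
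- Classify without alignment using a bundle mask, so the hinge doesn't drive the sorting. Try three or four classes and, in RELION, T values of 10–40. Look for the opening to recur in independent halves of the data.
- Screen the apo grid at your next slot, and collect if the ice is good. Process it the same way. The same swing would support a substrate-independent hinge, while a reproducible shift in luminal opening would be worth pursuing.

If the bundle stays at 5–6 Å, stiffen the junction by testing a few constructs that differ by one residue at a time, aiming for continuous helices into BRIL. Even those can bend, so if a same-fold relative has a nanobody bound mainly to one short loop that yours can spare, consider grafting that loop in place of using BRIL, then adding the nanobody and NabFab. This may be stiffer, though it's uncertain for your fold. Recheck uptake with each construct, and hold off interpreting substrate density until you can see side chains.

For Friday, show both overlays side by side and say, "The classes mainly differ by motion of the fiducial, with a possible luminal difference that I'm testing." You don't need the apo result for that.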